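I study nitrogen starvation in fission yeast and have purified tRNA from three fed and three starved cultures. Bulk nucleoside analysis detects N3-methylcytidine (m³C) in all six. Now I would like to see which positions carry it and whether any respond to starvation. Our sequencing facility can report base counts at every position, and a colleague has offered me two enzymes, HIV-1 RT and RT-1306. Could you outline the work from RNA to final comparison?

The most important choice is the enzyme, and I would use ProtoScript II ahead of either gift. HIV-1 RT is known for making errors and RT-1306 was evolved for m¹A, but those traits need not carry over to m³C. ProtoScript II gets past m³C and frequently inserts a wrong base, even though it belongs to the M-MuLV family. Expect fewer stops than with HIV-1 RT and a similar or slightly stronger mismatch signal.

1. Mix a synthetic m³C oligo into each sample, then ligate the 3′ adapter.
2. If you have enough RNA, demethylate roughly two-thirds with AlkB D135S at 25 °C for two hours. Make untreated replicates from what remains.
3. Run ProtoScript II in the buffer it comes with, adding 1 mM dNTPs and 10 mM DTT. Allow one hour at 42 °C and another 16 hours at 35 °C. Whether the overnight period helps has not been established.
4. Join the second adapter to the cDNA so that incomplete copies are sequenced too.
5. Sort oligo reads into stops before the site, stops just after it, and read-through. Score mutated read-through as a fraction of all three groups together. The enzyme ranking rests on little evidence and could shift with sequence or magnesium, so use this score if you try your colleague's enzymes.
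6. For every yeast cytidine, divide non-C calls by depth, expecting mostly T. Compute AlkB sensitivity as 1 − (treated rate / untreated rate).
7. Begin with minimums of 20 reads, 20% mutation and 50% sensitivity. Tune them against unmodified cytidines and consistency among replicates.

Inspect position 32 of serine and threonine tRNAs first, where AlkB should largely erase the signal. Residual mismatches in the oligo may reflect m³U formed during deprotection.

Finally, compare untreated rates between fed and starved cultures. Report relative changes unless you have calibrated the assay, and verify any new site by another technique.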